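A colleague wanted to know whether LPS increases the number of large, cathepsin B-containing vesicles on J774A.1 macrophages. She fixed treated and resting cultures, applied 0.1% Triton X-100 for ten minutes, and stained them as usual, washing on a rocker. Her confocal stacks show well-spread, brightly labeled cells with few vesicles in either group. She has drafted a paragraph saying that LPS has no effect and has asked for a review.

These images cannot yet support that conclusion, because the preparation may have stripped off the vesicles. Fixed macrophages stay on the glass under conditions their vesicles cannot tolerate. As little as 0.004% Triton combined with 0.01% SDS can dislodge them.

She should repeat the experiment, fixing in 4% paraformaldehyde for 45 minutes at 37 °C. The essential change is to permeabilize in PBS containing only 0.0015% SDS and 0.0006% Triton, for 8 minutes at room temperature. One careful PBS wash should follow, without the rocker. Blocking solution, antibodies and remaining washes should contain no detergent.

Her revised paragraph should describe the counts as underestimates, since even this treatment can cost roughly half the vesicles. The evidence for that figure is limited, so she should measure retention in both groups by dividing transmitted-light counts per cell after staining by those just after fixation.

If vesicles remain scarce, scanning electron microscopy can reveal pits where they came away. A deliberately stripped coverslip would show her what to look for.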